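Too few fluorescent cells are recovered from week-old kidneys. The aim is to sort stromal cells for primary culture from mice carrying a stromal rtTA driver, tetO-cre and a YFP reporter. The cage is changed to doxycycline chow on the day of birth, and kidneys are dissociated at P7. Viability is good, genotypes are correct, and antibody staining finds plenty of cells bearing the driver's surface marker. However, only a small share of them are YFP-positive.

Suspect underdosing first. Only the dam eats the pellets, and her milk may pass on too little doxycycline to induce Cre efficiently. Giving her injections would still leave the litter dependent on milk.

1. Weigh the next litter at P0 and inject doxycycline into each pup intraperitoneally at 100 mg/kg. This is the key correction.
2. Find the volume in µL by multiplying 100 by the weight in grams and dividing by the concentration in mg/mL. A 1.6 g pup needs 16 µL of a 10 mg/mL solution in sterile saline. Use a needle no thicker than 30 gauge.
3. Supply the dam with 625 mg/kg doxycycline chow from P0 to P7. Starting before birth risks marking other lineages.
4. Gate on the surface marker and compare the YFP-positive percentage with those of chow-only and undosed pups.

Treat this as a pilot, since the remedy rests on limited experience in lung and kidney drivers may behave differently. If the percentage stays low, look for leakage at the injection site before trying repeated doses.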